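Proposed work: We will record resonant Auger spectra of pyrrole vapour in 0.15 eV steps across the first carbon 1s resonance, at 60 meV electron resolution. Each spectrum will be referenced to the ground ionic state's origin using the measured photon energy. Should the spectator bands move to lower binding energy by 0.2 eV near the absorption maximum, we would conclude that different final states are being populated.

Review: That conclusion assumes the reference can be recognised equally well at every step, although it is subject to the same excitation as the signal. Whenever a treatment alters the appearance of a standard, errors in locating the standard are transferred to everything measured against it.

Here, motion in the core-excited state reweights the ground ionic band's vibrational lines, and the origin may cease to be identifiable even at high resolution. Assigning its energy to an excited line lowers all the apparent binding energies. The proposed shift has just that sign and is about one vibrational spacing, so it would not by itself demonstrate new final states.

Please choose the reference by the stability of its envelope, even at some cost in sharpness. At each step, compare every isolated participator band with a calibrated non-resonant spectrum at matched resolution, with height and offset free. Use the least altered band that retains a clear peak, and give that peak its own direct binding energy, since a maximum need not coincide with an adiabatic value. Then plot the axis correction against photon energy at fixed analyser settings. It should not follow the absorption profile. Interpret only a spectator shift that survives this calibration and exceeds the uncertainty from the reference value and residual shape changes.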